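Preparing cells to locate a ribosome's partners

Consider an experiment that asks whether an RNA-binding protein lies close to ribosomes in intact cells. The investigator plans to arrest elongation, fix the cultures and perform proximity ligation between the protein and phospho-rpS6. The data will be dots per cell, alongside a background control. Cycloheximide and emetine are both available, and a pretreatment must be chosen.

Choose the pretreatment by comparing it with drug-free cells. A firmer arrest might seem to preserve more contacts, but it can remove the signal. In HeLa cells, the signal between overexpressed GFP-tagged SDOS and phospho-rpS6 falls sharply after cycloheximide at 200 µg/ml for one hour. Emetine also lowers the SDOS signal, whereas cycloheximide at 100 µg/ml for 15 minutes leaves it intact. Whether other proteins and cells behave alike is unknown.

Prepare untreated cultures, treated cultures and the background control together, and count their dots identically. Where stabilization is necessary, use the 15-minute regimen. It is a working condition and is not known to improve on using no drug.

A lower count has more than one possible explanation. The protein may have left the ribosome, or either antibody's target may have become scarcer or less accessible. Before claiming release, measure both targets in each condition and see whether the protein leaves the ribosomal fractions of a sucrose gradient.

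Retain a treatment whose signal matches the untreated signal. If even mild cycloheximide lowers it, omit the inhibitor.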